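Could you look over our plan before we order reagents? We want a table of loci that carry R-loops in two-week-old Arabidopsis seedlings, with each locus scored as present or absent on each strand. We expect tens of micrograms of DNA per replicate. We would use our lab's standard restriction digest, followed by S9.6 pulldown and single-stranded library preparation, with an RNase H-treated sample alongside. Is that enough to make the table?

Yes, it is. You have ample DNA and want to identify loci, and restriction digestion does that job well.

I would advise differently if you wanted to interpret the widths or borders of peaks, because most borders in your data will coincide with restriction sites. That is when it pays to change to mung bean nuclease followed by sonication. Very scarce material would also call for another workflow. Your table uses no border positions, however, and in Arabidopsis the two preparations give very similar maps. Switching would mean setting up a new digest to obtain much the same list.

Here is how I would proceed. Digest every replicate to completion with your standard cocktail, and take the RNase H-pretreated material through the pulldown beside the untreated material. Sequence the libraries and call peaks separately for the two strands. Retain those that recur across replicates and disappear with RNase H, and enter them in the table as R-loop-positive regions. Go ahead and order your usual restriction enzymes.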